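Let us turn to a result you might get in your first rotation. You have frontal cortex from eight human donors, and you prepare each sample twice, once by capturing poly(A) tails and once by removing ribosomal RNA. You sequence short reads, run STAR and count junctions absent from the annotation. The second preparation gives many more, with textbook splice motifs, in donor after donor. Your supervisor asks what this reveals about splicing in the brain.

Ask first whether the aligner made those introns. Picture two similar Alu elements near each other. An unspliced read comes from one, but an edited base makes its end fit the other better. STAR, like HISAT2, may split it. The motif can be canonical, the overhang long, and the mistake repeated in everyone. Because depletion retains intronic RNA, expect this in roughly five to eight times as large a share of spliced alignments.

So before assembling, you run EASTR on each sample. Here is what it does.

First, are the two ends alike? Cut out 100 bases centered on each splice site and align them permissively. Your minimap2 settings are k-mer 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. If nothing aligns, keep the junction.

Second, how common are those sequences? Take each aligned segment's central 30 bases, plus a hybrid made from 15 exonic bases on each side of the join. Count their end-to-end genome hits with Bowtie2.

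Third, decide. Similarity covering at least seven bases on both sides of both sites, with starts offset by under 14, is called two-anchored. You flag it if both segments map repeatedly or the hybrid maps in one piece. Of the other junctions, spare those offset by at least 43 with no hybrid hit, since they are probably duplicated exons. Flag what is left only if both segments hit about ten times or more.

Fourth, remove the flagged alignments, and give your guide annotation the same screen.

Now check yourself, because the evidence here is mostly agreement with annotation. Removals should be almost all unannotated and should score badly in SpliceAI. Assemblies before and after should share nearly all reference transcripts, though tandem families deserve a look. Then show your supervisor each preparation's flagged fraction and its recounted distinct junctions. Whatever excess remains is your candidate biology.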